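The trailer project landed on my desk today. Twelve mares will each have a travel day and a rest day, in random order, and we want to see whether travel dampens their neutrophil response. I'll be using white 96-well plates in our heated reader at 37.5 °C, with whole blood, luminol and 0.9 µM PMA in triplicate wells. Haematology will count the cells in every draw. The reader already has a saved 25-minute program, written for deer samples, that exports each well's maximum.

What would that exported maximum actually be? Probably just the last reading. Deer reach their peak within roughly 10–15 minutes, but with this mixture I expect mares to reach theirs at 50–60. Putting the blood in wells gives me no reason to expect a deer's pace. Nor does using each mare as her own control rescue a short run, because a travel-induced delay would still look like lost capacity.

I'll write a new program that reads every 5 minutes for 90 minutes or more and exports every point. Buffer wells go beside the stimulated ones, and a clear seal should limit evaporation.

The equine timing is only lightly documented, and plates warm differently from tubes, so a practice plate comes first. I want to see every stimulated trace crest and fall. Otherwise I add cycles.

For the comparison, I'll divide by each day's neutrophil count, since travel can change cell numbers. Then I'll model whole curves with treatment, period and time, a random intercept per mare, and autoregressive errors within runs.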